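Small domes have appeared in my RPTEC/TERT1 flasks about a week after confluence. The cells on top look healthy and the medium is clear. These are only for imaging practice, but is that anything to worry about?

No, domes are normal for RPTEC/TERT1 and a sign of a healthy, differentiated monolayer. The cells have formed tight junctions and are pumping salt and water from the medium to their undersides. Because the plastic is impermeable, fluid collects there and lifts small patches into blisters. A week after confluence is a typical time to see them, and individual domes may swell, collapse and reappear.

Carry on feeding every two to three days, pipetting gently against the flask wall. The monolayer can be kept like this for weeks, although any flask you use for expansion is best split around confluence, when the cells are easier to dissociate.

They also make good imaging practice:

1. Start with phase contrast at 10x, focusing from the flat monolayer up to the top of a dome. One will blur as the other sharpens.
2. For fluorescence at higher magnification, grow some in a dish with a coverslip bottom, since flask plastic is too thick for most high-power objectives.
3. Stain live with about 1 µg/mL Hoechst 33342 for 15 to 20 minutes, then take a z-stack in 1 to 2 µm steps. Domes often collapse on fixation, so capture their shape first.

If you'd prefer a flat field for practising junction stains such as ZO-1, fix a day or two after confluence.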